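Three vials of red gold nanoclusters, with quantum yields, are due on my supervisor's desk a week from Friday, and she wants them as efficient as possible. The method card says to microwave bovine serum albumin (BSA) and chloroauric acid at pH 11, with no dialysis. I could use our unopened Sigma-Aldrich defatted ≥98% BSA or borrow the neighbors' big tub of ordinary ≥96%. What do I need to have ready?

The card's bare "BSA" hides the choice that matters. The tub is out, because that grade loses around 30% of the quantum yield obtained with non-defatted ≥98%. The latter is what I'd buy to use untreated.

Our defatted bottle looks like the obvious answer, but merely dissolving it leaves light unclaimed. Six palmitic acid molecules per protein boost its yield by about a quarter, making it the best option. So I need palmitic acid at 15 mg/mL in ethanol, as well as deoxygenated deionized water for everything else.

Per vial, I'll stir BSA (1 mL, 40 mg/mL) briskly with chloroauric acid (1 mL, 10 mM), then with NaOH (0.2 mL, 1 M), for 90 seconds each time. Next come 10 seconds at 150 W, a 20-minute rest at room temperature and the 4 °C fridge. Day four is for reading the 650 nm band against tryptophan, at 1 mg/mL with 280 nm excitation.

Dosing before or straight after synthesis works equally well. I'll put 62 µL of the stock into each vial of defatted protein first, so I can't forget it.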